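A current that reverses at the wrong voltage is easily dismissed as belonging to the wrong channel. Yet in small suppressor cells from mouse tumours, proton currents are so tiny that electrical leak drags their apparent reversal toward zero. Insisting on the textbook voltage would probably discard many valid recordings.

Similarly, mast cells with long fluorescence lifetimes are bright in unsensitized cultures but, for unknown reasons, dim in living skin, where picking bright spots undercounts them. Both criteria demand something that certain true cases lack.

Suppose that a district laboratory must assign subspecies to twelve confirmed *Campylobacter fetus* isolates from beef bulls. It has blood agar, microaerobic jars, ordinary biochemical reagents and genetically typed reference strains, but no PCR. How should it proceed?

Biochemical keys also define a group by its typical members, and so lose the unusual ones. The traditional key expects subsp. *venerealis* to fail on 1% glycine, just as the microscopist expects brightness. However, *venerealis*, including biovar intermedius, can tolerate up to 1.1%. Such strains would be filed as subsp. *fetus*, hiding a notifiable infection.

Growth at 1% therefore cannot establish subsp. *fetus*. A reasonable, though unvalidated, series is 0, 1.0, 1.1, 1.2, 1.3 and 1.5%. Inoculate duplicates from a McFarland 1 suspension and incubate microaerobically for three days at 37°C. Include references for both subspecies and intermedius: all should grow without glycine, and only *fetus* above 1.1%. Refer presumptive *venerealis* for genetic confirmation, and require growth above 1.1% before reporting presumptive *fetus*.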